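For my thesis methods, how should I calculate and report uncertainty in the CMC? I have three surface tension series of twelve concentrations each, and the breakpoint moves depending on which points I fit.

Fit each series separately using one fixed rule, report the mean and standard deviation of the three CMCs, and give the sensitivity to point selection separately.

- Fit tension against log concentration with two joined lines, leaving the breakpoint as a fitted parameter so you never assign points by hand. R's segmented package does this.
- Exclude the curved, dilute region using the same cutoff throughout, keeping at least four points on each side of the break.
- Shift the cutoff by one or two points, and separately drop the point nearest the break. Record the range of mean CMCs.
- For a 95% confidence interval, use the mean ± 2.48 standard deviations (Student's t, n = 3). If scatter is large, calculate this on log CMC and convert back.

You could write: "The CMC was determined by continuous segmented regression of surface tension against log concentration over [range]. Values are the mean ± SD of three independently prepared series. Varying the fitting window shifted the mean from [A] to [B]."

If the series shared one stock, say so instead, since their scatter omits stock preparation error. If the window effect exceeds the SD, four or five extra concentrations near the break will help most. A dip near the CMC suggests an impurity, in which case report an apparent CMC.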